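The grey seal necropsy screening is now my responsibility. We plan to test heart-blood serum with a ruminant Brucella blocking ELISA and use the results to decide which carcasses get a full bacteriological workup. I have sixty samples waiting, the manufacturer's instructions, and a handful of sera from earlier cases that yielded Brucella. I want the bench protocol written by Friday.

I should choose the dilution by titrating known-status grey seal sera. Copying the ruminant setting risks mistaking nonspecific blocking for antibody, while diluting too much would lose real cases. Even the provisional dolphin setting of 1:20 may not transfer.

I will compare our culture-confirmed cases with dozens of captive seals that have negative past serology, no suggestive illness and no wild contact, using duplicate wells at 1:5, 1:10, 1:20 and 1:40. The protocol gets whichever dilution detects the most cases without flagging any negative. It stays provisional, since carcass serum may behave differently.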